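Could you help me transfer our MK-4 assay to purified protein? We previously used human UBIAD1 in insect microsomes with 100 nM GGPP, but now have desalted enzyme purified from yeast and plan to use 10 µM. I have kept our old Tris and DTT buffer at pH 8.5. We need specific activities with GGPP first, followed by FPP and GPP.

Reoptimize magnesium and pH first. In microsomes, supplemental magnesium depresses the GGPP reaction yet promotes the FPP and GPP reactions up to 30 mM, so omitting it suited your old assay. Reports conflict, though, and purified enzyme at high GGPP can benefit from magnesium and prefer pH 7.0, for reasons still untested.

Try 0, 0.1, 1, 10 and 30 mM MgCl₂ separately for each donor, and scan pH from 6.5 to 9.0. Supplement wherever activity improves. Report rates under both common and individually optimized conditions, specifying magnesium throughout.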